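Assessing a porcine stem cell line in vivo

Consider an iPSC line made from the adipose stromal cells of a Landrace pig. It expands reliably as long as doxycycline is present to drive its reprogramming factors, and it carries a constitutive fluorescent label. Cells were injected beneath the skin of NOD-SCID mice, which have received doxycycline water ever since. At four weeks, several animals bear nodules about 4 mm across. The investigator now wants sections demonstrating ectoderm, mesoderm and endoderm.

Engraftment does not necessarily free such cells from their transgenes. A week without doxycycline can remove roughly nine-tenths of a tumor's volume, so withdrawing now could leave too little to examine. Continue 2 mg/mL, within humane limits, until a nodule is nearly 10 mm wide, around seven weeks after injection. Only then withdraw, measuring daily. Excise seven days later, when all three lineages can already be detectable by staining labeled cells. Excise earlier if the width halves or drops to 5 mm. These intervals are provisional and should be checked against each line's measurements.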